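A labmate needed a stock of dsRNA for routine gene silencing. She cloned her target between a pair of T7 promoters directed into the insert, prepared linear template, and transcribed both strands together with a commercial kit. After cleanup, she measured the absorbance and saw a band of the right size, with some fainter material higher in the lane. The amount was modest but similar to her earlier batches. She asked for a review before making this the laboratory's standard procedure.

Her procedure makes the right molecule, but agreement with earlier batches cannot reveal a loss that they all share. Facing promoters give only about a third to a seventh of the dsRNA available from outward-facing promoters with their own target copies. The likely reason is interference between oncoming polymerases. Changing the layout matters more than any other revision.

The standard should read as follows.

1. Place two T7 promoters back to back, separated by about 225 bp. A much longer spacer offers no reliable benefit.
2. Put one target copy downstream of each promoter, both with the sense sequence on the top strand. The leftward promoter then makes antisense RNA and the rightward one makes sense RNA.
3. Beyond each copy, add three tandem terminators, such as T7, rrnB T1 and T7, oriented to stop the approaching polymerase.
4. Confirm that the clone retains both copies. If the repeats obstruct gene synthesis, join separately made halves.
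5. Cut the backbone so that the terminators remain attached, and transcribe for two hours at 37°C with 250 fmol of DNA in each 20 µL.
6. Remove the template with DNase, trim the single-stranded tails with RNase T1, and purify.
7. Multiply A260 by 46.5, the dilution factor and the volume in millilitres to obtain micrograms.
8. Use a native gel or non-denaturing ion-pair reverse-phase HPLC to estimate how much is full length, and scale up from that amount.

Her upper bands may be multimers, although position alone does not prove it. Terminators reduce such material relative to run-off transcription, provided that she does the trimming step. Long targets can still give shorter duplexes with either layout.

Support for the yield advantage comes from a limited range of conditions, so she should test both layouts at her own incubation time. She should also label the procedure as in vitro only, since longer targets favour facing promoters inside E. coli.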